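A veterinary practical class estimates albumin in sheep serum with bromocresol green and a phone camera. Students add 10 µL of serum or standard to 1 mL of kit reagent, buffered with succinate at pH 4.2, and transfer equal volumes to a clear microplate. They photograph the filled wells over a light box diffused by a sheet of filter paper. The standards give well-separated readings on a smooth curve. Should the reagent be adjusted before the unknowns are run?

The reaction takes place in liquid, with a hundred volumes of buffered reagent to one of serum. The filter paper only spreads the light. The kit should therefore be used as supplied, at pH 4.2.

A different starting pH is worth trying when bromocresol green and its buffer are dried into paper and rewetted by the sample. Such a spot need not match the stock buffer's pH, and a recipe about one unit higher can calibrate more steeply. In these wells, the buffer sets the pH directly and the conventional reasoning applies. Raising it would turn more unbound dye blue and increase the background.

Run a reagent blank, standards and unknowns in replicate on the same plate. Fix the exposure and white balance, and photograph at the time the kit specifies, because other serum proteins contribute more colour on standing. Plot log10(blank red intensity / sample red intensity) against concentration and interpolate the unknowns. Dilute any that exceed the top standard, and include a control serum to check accuracy.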